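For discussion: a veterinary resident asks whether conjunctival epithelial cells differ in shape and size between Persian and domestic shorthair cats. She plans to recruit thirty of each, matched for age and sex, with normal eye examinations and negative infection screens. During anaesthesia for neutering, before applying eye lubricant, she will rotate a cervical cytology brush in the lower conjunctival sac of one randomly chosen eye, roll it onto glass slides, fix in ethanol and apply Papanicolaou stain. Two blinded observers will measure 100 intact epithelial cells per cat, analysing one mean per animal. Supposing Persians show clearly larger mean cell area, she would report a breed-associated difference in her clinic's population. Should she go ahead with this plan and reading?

The area of a cell on a smear reflects its true size, the epithelial layer it came from and how much it flattened during preparation. The question is whether the last two could separate the breeds when the cells themselves do not differ.

Air drying enlarges cells, and rolling can distort them, but ethanol fixation with Papanicolaou staining preserves outlines well, and both groups receive the same handling. Measuring only intact cells excludes the worst damage. Some shrinkage is expected, so the values describe cytological preparations rather than living cells, but that should not favour either breed. Lubricant cannot interfere because she samples before applying it, and anaesthesia is common to both groups.

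A brush collects a mixture of larger superficial cells and smaller deep ones, so sampling depth could shift the mean. Persian facial conformation might alter access a little, but the lower sac is readily reached in an anaesthetised cat, and the instrument and site are the same. Variation in pressure seems more likely to add scatter between animals than to create a clear breed difference.

Persians also have more exposed eyes and altered tear drainage, which could encourage larger, flatter squamous cells. Normal examinations and negative infection screens make overt disease an unlikely explanation, although they cannot exclude subtle surface adaptation. Such adaptation would still be a breed-associated difference, however. It would undermine a claim that Persian cells are inherently larger for genetic reasons, which she is not making. Matching deals with age and sex, and her conclusion is already confined to her clinic's population.

I am fairly confident that none of these risks undermines the study, and she should go ahead as planned. Clearly larger mean cell area in the Persians would support the breed-associated difference she proposes to report.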